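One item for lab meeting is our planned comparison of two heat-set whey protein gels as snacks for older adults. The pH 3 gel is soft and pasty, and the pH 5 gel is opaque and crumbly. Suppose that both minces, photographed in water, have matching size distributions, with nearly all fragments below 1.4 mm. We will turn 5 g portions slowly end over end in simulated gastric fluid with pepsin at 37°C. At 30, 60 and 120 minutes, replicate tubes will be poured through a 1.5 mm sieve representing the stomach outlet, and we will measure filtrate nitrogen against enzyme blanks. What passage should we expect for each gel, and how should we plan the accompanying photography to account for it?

Nearly every fragment starts smaller than the sieve opening, so my first expectation is almost complete passage for both gels, even without digestion. Filtrate nitrogen counts intact crumbs as readily as peptides. Substantial retention would require the pieces to grow or join together.

Could they swell? The pH 5 gel moves away from its isoelectric point in acid, but its coarse, particulate network should expand little, and gastric salts screen the charge. The pH 3 gel is already charged and experiences a smaller change. Swelling might catch borderline pieces, but seems unlikely to hold back most of either mince.

Could they join? Crumbly pieces should mostly tumble separately. Pasty ones can deform and stick on contact, and slow rotation of a 5 g portion supplies repeated contacts with little force to separate them. Matching sizes in water do not exclude this, since dispersing fragments for a photograph removes the crowding, and water lacks the salt that favours adhesion.

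Against that, I know that whey gels set in acid have few disulfide crosslinks, so the soft gel might simply dissolve under pepsin. But if it clumps first, the enzyme has much less surface to attack. Low filtrate nitrogen would then look exactly like resistant protein, and photographs of rinsed, redispersed fragments would conceal the cause. Paste coating the mesh could give the same reading too, so I need to see the material before pouring.

I expect the pH 5 gel to pass largely from 30 minutes onward. My prediction for the pH 3 gel is clumping and lower early passage, with some recovery by 120 minutes as the lumps erode. I am fairly confident about the crumbly gel, but put clumping only somewhat above even odds.

For lab meeting, I will propose photographing each tube undisturbed, beside a scale, just after mixing and immediately before sieving, then photographing the unrinsed sieve. The frame should accommodate one lump containing the whole portion, and nothing should be diluted or teased apart before those pictures are taken.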